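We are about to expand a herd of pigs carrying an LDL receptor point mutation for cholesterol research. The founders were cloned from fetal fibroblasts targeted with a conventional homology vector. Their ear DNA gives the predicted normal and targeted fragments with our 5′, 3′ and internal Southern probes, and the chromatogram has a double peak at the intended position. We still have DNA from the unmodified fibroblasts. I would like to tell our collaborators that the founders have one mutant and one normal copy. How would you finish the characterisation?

Your stored DNA can answer the main outstanding question before you commit to breeding. Fragment sizes describe only the neighbourhood of the mutation. If recombination duplicated a longer segment in tandem, the targeted chromosome could carry both versions, and its normal band and base would be hidden under those of the other chromosome.

1. Count the copies now, as this matters most. Use digital PCR with an amplicon beside the mutation and a reference on another autosome. Divide each founder's target/reference ratio by that of the unmodified fibroblasts and double the answer. Two supports replacement, while three indicates an extra copy. Allele-specific probes should give normal-to-mutant ratios of 1:1 or 2:1, respectively. The chromatogram is too imprecise for this.

2. When you eventually mate carriers, look for offspring with no normal band. With a duplication, homozygous piglets would be scored as heterozygotes, so measure their dosage before concluding that homozygotes die.

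3. If either check fails, obtain a whole-genome sequence, preferably from a homozygote. In that animal, such a duplication would double local coverage and leave only about 50% of reads mutant. Map its limits and orientation from the coverage steps and junction reads.

4. For a duplicated allele, establish the order of the copies, which short reads may miss. Cut at a rare site found only in the engineered copy and compare a pulsed-field blot with the sizes predicted for each order.

5. Then sequence cDNA from homozygous liver and quantify each receptor form by mass spectrometry with labelled normal and mutant peptides. Transcript proportions need not match protein proportions. Inspect the interval, introns included, for other genes whose dosage could affect lipids.

There is too little evidence to say how likely this outcome is. Until step 1 or 2 supports replacement, tell collaborators only that the founders carry the mutation and their blots are consistent with correct targeting.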